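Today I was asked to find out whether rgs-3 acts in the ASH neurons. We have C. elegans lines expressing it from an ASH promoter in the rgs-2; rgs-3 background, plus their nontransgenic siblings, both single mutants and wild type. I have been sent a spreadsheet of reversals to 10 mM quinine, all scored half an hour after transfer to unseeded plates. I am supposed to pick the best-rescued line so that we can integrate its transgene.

I cannot rank rescue until I know what the unrescued phenotype is. RGS mutants pass from weak avoidance to hypersensitivity as time off food increases, at around 30 minutes for singles and 45 to 60 for the double. My spreadsheet samples the interval where they are out of step. A normal response to 10 mM there could hide hypersensitivity, and a weak one could simply precede recovery.

Restoring rgs-3 should also leave an animal resembling the rgs-2 single mutant. What I should look for is a curve shifted earlier, toward that strain's.

I will test every line and control, including wild type, at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine. Each condition gets at least 40 separate animals over three days, and more if lines are close. I will subtract time-matched wild-type fractions, plot the differences, test the genotype-by-time interaction and extend anything still rising.

Those expected timings have little evidence behind them, so my own controls will set the benchmark. I will confirm the best match with fresh worms before we integrate it.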